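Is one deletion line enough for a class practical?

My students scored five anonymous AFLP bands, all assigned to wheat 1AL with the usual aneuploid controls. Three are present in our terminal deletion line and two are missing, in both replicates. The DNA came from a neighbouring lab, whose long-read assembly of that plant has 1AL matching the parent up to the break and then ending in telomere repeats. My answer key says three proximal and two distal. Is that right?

Yes, your key is right. A single line can mislead when its description rests on cytology, because an unseen piece from the far end of the arm may have been reattached. In that case you would require each retained band to appear in lines with more distal breaks as well. Your neighbours' assembly shows an arm that runs normally to the break and is capped there, with no distal piece attached. Score the three retained bands as proximal and the two missing bands as distal. The class needs no additional lines.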